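This entry is for designing or predicting experiments in which observers adjust faces along a body-weight continuum to maximize attractiveness. Carrying a setting from frontal photographs to 3D faces can underestimate the weight that observers choose. When heterosexual women adjust young white men's faces over ±4 BMI-equivalent units around BMI 22, they set 3D models shown in front and half-profile views together about 1.4 units heavier than matched frontal photographs. They slim the photographs by a little over one unit but leave the 3D faces near the starting weight on average. Switching between student and online raters, or changing the men used to build the photographic transform, moves the mean only about a tenth as much.

The cause of the gap is unknown. The half-profile view may supply information about weight that shifts the preference. Alternatively, 3D rendering and landmarking may make weight matter less to attractiveness, leaving settings around the slider's midpoint without a truly heavier optimum. A midpoint mean alone cannot distinguish preference from indifference, even when observers can see the transform.

Before transferring a setting, have the same raters adjust the same faces in both formats, for example in randomized blocks, and average their paired differences. Use two differently centered slider ranges, and suspect indifference or range bias if the means follow the midpoint. Add a front-only 3D condition if you need to separate viewpoint from the way the images are made.

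If the gap is stable, the first correction to try is adding your measured offset to the photograph setting. If there is no gap, carry the setting over unchanged. When you must predict before collecting data, try adding 1.4 units in moving from frontal photographs to two-view 3D under the conditions above. In the analysis, compare each format with the starting BMI before pooling, since a pooled mean can show slimming that comes entirely from the photographs.

The gap holds for mostly white women aged 18 to 45 judging faces from one 3D production method and one set of 3D prototypes. For other 3D methods, women's faces, bodies, other populations or other starting weights, keep formats separate anyway and measure the offset before applying a correction. Check against judgments made in person before treating either format as a measure of real-life preference.

Reusing an earlier setting is reasonable when the format, slider range, kind of face and question asked stay the same, even with a different group of similar raters. By default, anchor predictions on data from the format you will use, and measure the offset whenever you change formats.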